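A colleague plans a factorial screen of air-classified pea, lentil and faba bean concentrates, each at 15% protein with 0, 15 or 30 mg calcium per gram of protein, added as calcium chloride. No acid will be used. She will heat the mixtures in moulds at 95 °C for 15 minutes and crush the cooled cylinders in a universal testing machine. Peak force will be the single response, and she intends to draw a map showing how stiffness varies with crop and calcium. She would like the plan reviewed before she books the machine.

Peak force comes from a heavily deformed cylinder, yet the map is meant to show stiffness. In these unacidified, heat-set concentrates, calcium chloride lowers compression hardness without clearly changing the small-strain storage modulus, G′. Her map would therefore suggest a loss of stiffness that the modulus does not show. Voids concentrate stress during crushing, whereas G′ describes a gel that is barely disturbed.

The main amendment is a second response. For each crop, she should heat-set replicate portions of one batch at every calcium level, including zero, and measure G′ on a rheometer within the linear strain range at one frequency, such as 1 rad/s. Wherever force drops while G′ holds or rises, force is not tracking stiffness.

She should also cut spare cylinders and photograph the faces. Any holes might come from trapped air, but a coarse, brittle network could give the same pattern, so they are no reason to discard low readings.

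The screen can proceed with two maps: peak force labelled as hardness, and G′ as small-strain stiffness.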